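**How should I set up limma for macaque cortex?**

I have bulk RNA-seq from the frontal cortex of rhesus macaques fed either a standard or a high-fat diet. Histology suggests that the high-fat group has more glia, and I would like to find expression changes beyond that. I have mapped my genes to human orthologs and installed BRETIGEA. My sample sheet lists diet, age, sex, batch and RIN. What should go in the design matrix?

Most people would paste in all six BRETIGEA scores. The trouble is that even unrelated genes yield a score. In older human cortex, the oligodendrocyte progenitor (OPC) markers hardly move together, with correlations around 0.1 where other types reach 0.4 to 0.8, and the OPC score depends on which ones you pick. The default there is the other five types. That may not carry over to macaques, so test all six:

1. For each type, correlate every pair of its top 100 mapped markers across animals and take the median Pearson value.
2. Score each type from 50 markers drawn randomly from its top 500, using 25 of 250 for OPCs. Do this 100 times and correlate the scores between draws.
3. Discard types with both weak correlations and unstable scores. As loose guides, 0.1 is poor and 0.4 is usable.

Don't substitute a comparison of the top 50 with the top 100, since their overlap builds in agreement.

Then fit `~ diet + age + sex + batch + RIN` plus the surviving SVD scores, and report the unadjusted fit alongside.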